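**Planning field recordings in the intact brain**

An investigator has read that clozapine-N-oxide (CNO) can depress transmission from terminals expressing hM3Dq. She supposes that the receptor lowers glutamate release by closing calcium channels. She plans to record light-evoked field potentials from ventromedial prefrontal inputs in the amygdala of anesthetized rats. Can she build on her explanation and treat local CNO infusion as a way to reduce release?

An evoked field potential depends on how many axons fire, how much transmitter they release, and how the target cells respond. A smaller signal therefore cannot identify its own cause.

The depression is known from rat slices of this projection, where currents can drop by about a third. Reduced release is the likely explanation, but the downstream mechanism is unknown, so calcium-channel closure remains a guess. Results also vary between laboratories, and the direction needs checking in an intact animal.

She should record a stable baseline, infuse CNO, and calculate 100 × (CNO − baseline)/baseline, interleaving hM3Dq and channelrhodopsin-only rats under identical timing. If controls change, vehicle infusions will separate drift from receptor-independent drug effects. To examine release, she can deliver pulses 50 ms apart in companion slice recordings and divide the second current by the first. A larger ratio with a smaller first current would support reduced release without identifying a channel.

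She should leave the calcium-channel assumption out of her design and base the experiment on the direction she measures.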